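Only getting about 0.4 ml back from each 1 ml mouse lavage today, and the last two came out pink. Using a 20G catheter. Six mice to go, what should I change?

My bet is that the catheter is too deep and you're pulling too hard, which collapses the airway and causes bleeding. A 20G is fine for adult mice. Insert it high in the trachea, advance only about 5 mm so that it stays above the carina, and tie it snugly.

Drop to 0.8 ml, instill over about ten seconds, and withdraw gently with a 1 ml syringe. If the plunger resists, release it, back the tip out a millimeter and rotate it. Do three washes. The first often returns only 0.5 to 0.6 ml, with later ones returning more.

On the next mouse, carefully open the diaphragm and watch the lungs fill. One side inflating means you're too deep. Fluid at the neck or nose means a leak, so retie below it. Fluid in the chest means a punctured or overfilled lung.

If you're using cervical dislocation, switch to an anesthetic overdose if your protocol allows, since a torn trachea could explain both problems. Cutting the abdominal aorta before lavage also reduces blood contamination. If recovery stays poor, try a fresh catheter in case this one is kinked.

Keep the pink samples, spin them promptly and lyse the red cells in the pellet, but flag them because blood inflates protein readings. Record volumes in and out, and which mice got the revised method.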